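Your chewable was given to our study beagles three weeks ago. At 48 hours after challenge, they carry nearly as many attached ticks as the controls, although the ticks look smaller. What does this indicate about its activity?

Most likely the chewable is still active, and the ticks are dead or dying but remain attached. A systemic product acts only after ticks start feeding, and their mouthparts and cement can hold them in place after death. Smaller ticks suggest interrupted feeding, but you need live counts to establish efficacy.

There are three main possibilities, in order of likelihood.

1. The ticks are dead in place. They will often be shriveled, dry and unresponsive. Scoring live and dead ticks separately should reveal the treatment effect.

2. Kill has slowed as drug levels have fallen. The ticks will be alive but stunted or uncoordinated, which is more likely late in the dosing interval or with a less sensitive species, such as Amblyomma americanum. Add a 72 hour count, although later kill would not satisfy a 48 hour endpoint.

3. Some dogs were underexposed. Here, healthy ticks will cluster on particular animals. Check dose against body weight, vomiting records and feeding at dosing, since food substantially improves absorption of some actives. Next time, follow the feeding directions and confirm that the whole chew is swallowed.

The quickest way to distinguish these is to remove the ticks gently and examine them under magnification, using breath and a light touch to prompt movement. Record each as live, moribund or dead, attached or free, and engorged or not. Weigh them by dog to confirm the size difference, then hold them alongside control ticks at room temperature and about 90% humidity, rechecking after 24 and 48 hours for death or recovery.

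Calculate efficacy as the percentage reduction in arithmetic mean live counts against controls, conservatively counting moribund ticks as live. The usual benchmark is at least 90%.

If the ticks have been discarded, rechallenge on day 28 with about 50 unfed adults per dog, using blinded counts and taking plasma the same day. Healthy survivors despite adequate drug levels would justify testing the tick strain's susceptibility.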